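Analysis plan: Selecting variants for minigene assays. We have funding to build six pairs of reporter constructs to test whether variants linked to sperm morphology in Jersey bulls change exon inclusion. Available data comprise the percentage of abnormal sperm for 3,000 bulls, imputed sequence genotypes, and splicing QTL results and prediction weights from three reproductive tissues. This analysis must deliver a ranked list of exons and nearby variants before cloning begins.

The customary first move would be to rank splicing events using additive GWAS statistics. However, a fully recessive allele at frequency 0.2 loses about two thirds of its chi-square that way, so the best exon might never be cloned.

We will run additive, 1/0/0 and 0/0/1 mixed models, requiring minor allele and tested homozygote frequencies above 0.5%. Each variant will contribute its stronger recessive test, with 1/0/0 effects sign-reversed. At loci where recessive coding wins, these statistics will enter both S-PrediXcan and coloc.abf without P value filtering. Other loci will use additive results. The existing dosage weights will serve throughout, since exon skipping can rise with each allele copy while sperm defects require two.

Constructs will be reserved for Bonferroni-significant intron clusters with PP.H4 above 0.8 in any tissue, using windows of ±5 Mb around peaks with P < 5×10⁻⁸. Variants that abolish the peak on conditioning will rank first. Because the error rate of this approximation has not been established, we will assess off-peak inflation before ordering DNA.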